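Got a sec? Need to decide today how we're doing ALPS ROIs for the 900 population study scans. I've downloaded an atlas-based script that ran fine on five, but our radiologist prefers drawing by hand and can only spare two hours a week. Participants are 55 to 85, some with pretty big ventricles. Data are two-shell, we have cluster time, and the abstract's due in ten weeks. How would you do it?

Use the atlas script, with your radiologist checking it. Twenty hours won't cover drawing 900 scans.

1. This week, pilot 40 scans, oversampling large ventricles. Fit tensors to the shell nearest b = 1000, register FA nonlinearly, and confirm that tensors are reoriented if warped.
2. Have the radiologist draw 20 blind, then compare placement and agreement.
3. Freeze the settings and run everything by week four.
4. Screen every ROI overlay on colour FA yourself, sending ventricular overlap, lesions and wrong-tract placements for blinded correction.
5. Analyse by week eight, with and without corrected scans, and check the effect of adjusting for ventricular volume. Left-right crossing fibres inflate ALPS even in pure blue or green voxels, so also report it excluding voxels with an eigenvalue ratio λ2/λ3 above 1.8. This cutoff can remove real signal, so check in the pilot that it spares coherent tracts.

If large ventricles defeat the pilot registration, build a study-specific template and place the ROIs once on that.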